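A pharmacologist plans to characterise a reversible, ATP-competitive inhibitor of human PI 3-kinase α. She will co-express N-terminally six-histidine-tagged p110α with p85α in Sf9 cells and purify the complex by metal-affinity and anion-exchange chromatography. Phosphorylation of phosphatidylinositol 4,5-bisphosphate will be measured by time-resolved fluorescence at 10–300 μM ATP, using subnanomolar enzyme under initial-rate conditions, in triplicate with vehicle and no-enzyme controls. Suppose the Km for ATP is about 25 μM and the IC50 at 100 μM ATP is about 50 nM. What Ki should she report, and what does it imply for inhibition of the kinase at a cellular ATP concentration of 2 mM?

For a reversible competitive inhibitor, I can use IC50 = Ki × (1 + [ATP]/Km). At 100 μM ATP and a Km of 25 μM, that factor is five, and at 2 mM it is 81.

I wonder about the tag, since the p110α N-terminus adjoins the p85-binding domain and additions there can affect regulation. But a change in turnover alone cancels when I normalise to vehicle, and she measures Km on the same preparation. To mislead her about the native enzyme, the tag would have to shift binding at the distant ATP pocket substantially, which seems unlikely. Inhibitor depletion is also minor, since subnanomolar enzyme binds under 1% of the inhibitor at the IC50.

I would report a Ki of about 10 nM, which predicts an IC50 of about 0.8 μM at 2 mM ATP, roughly 16 times the assay value. At that ATP concentration, 50 nM would inhibit by only about 6%, and 90% inhibition would need about 7 μM. These are free concentrations at the kinase, so the dose needed in culture will also depend on permeability and protein binding.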